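A toxic protein, made in one nerve pathway from a viral vector, can turn up in the next neurons along. It seems to have travelled, but dying nerve endings possibly leak vector, letting the neighbours make their own.

Plant embryos placed on a hormone synthesis inhibitor straight after dissection can die, for unknown reasons. Their failure to generate new embryos then resembles proof that the hormone is essential. In both cases, harm may imitate the sought-after result.

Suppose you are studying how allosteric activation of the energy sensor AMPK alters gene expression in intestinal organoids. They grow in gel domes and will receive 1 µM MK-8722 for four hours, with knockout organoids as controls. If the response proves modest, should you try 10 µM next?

Pushing a treatment harder risks another such imitation, because whatever keeps the tissue working may give way. Here that means mitochondria, and unlike the neurons and embryos, the cells needn't die. Faltering energy production can raise AMP, a natural AMPK trigger, exaggerating the drug's direct effect. Knockouts lose both responses.

In muscle cells, 10 µM impairs respiration while 1 µM does no detectable harm. Organoids may differ, so next try a series from 0.1 to 10 µM for the full four hours. Keep the lowest dose that strongly phosphorylates AMPK's substrates ACC and raptor. If phosphorylation of AMPK's own Thr172 site climbs, suspect indirect activation through energy stress, and measure oxygen consumption before trusting that dose.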